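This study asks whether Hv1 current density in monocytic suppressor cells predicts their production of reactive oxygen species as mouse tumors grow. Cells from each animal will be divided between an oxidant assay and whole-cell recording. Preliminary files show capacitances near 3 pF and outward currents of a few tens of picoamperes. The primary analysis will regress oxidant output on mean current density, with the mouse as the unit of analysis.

Inclusion will not depend on tail reversal or a conventional amplitude minimum. Leak distorts reversal most when currents are weakest, so either rule would inflate the means of low-current animals and bias the regression.

Recordings will use strongly buffered impermeant solutions (pH 6.2 internal, 7.4 external) and a −80 mV holding potential. Two-second ramps from −60 to +150 mV, at 10–15 second intervals, will replace prolonged steps. A line fitted to each sweep's linear, subthreshold region (−60 to −30 mV) will be subtracted. Current near +145 mV, averaged over two or three stable sweeps, will be divided by capacitance.

Eligible cells must show stable leak and baseline, signal exceeding subtraction error, and reversible suppression with a positive threshold shift at bath pH 6.4, 6.2 and 5.7. A final application of 200 µM ClGBI should remove approximately 75%.

These criteria are not validated, so cutoffs will be fixed from pilot noise and drift. Stable cells below detection will be reported per mouse and included in a sensitivity analysis. Densities will be described as non-steady-state values.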